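A supported bilayer that looks uniform when bare is not necessarily uniform once protein is coupled to it. At 37°C, 70:30 DMPC/DPPC carrying biotinylated lipid looks uniform by atomic force microscopy (AFM), but shows features under 300 nm across after neutravidin is added, although this rests on limited imaging. Fluorescence microscopy easily misses features that small. Imaging the bare lipid, or consulting its phase diagram, therefore doesn't establish the state of the finished surface.

Nor does full recovery after photobleaching, which shows that ligands are mobile without proving a single phase. On glass, neutravidin on this mixture recovers completely, yet diffuses about 15% more slowly than on fully fluid bilayers. The two surfaces aren't interchangeable: Jurkat T cells stimulated by bilayer-bound anti-CD3 centralize their receptors later and show weaker tyrosine phosphorylation on this mixture.

What the features are is unknown. Protein binding may raise the melting temperature and create gel domains that obstruct diffusion. Alternatively, the features may be protein clusters, with the slowing due simply to the extra DPPC.

Either way, characterize the surface with protein attached, at the working temperature.

1. Prepare your mixture, neighbouring compositions and a fluid reference, such as DMPC at 37°C. Match the support and anchor fraction (2 mol% DSPE-PEG2000-biotin works), and confirm comparable protein loading by fluorescence.

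2. Photobleach labelled protein in replicate. Plot both the diffusion coefficient and the mobile fraction against composition, and find the plateau where they match the reference. For neutravidin on DMPC/DPPC at 37°C, expect a plateau at 80–100% DMPC, slower diffusion with full recovery at 70%, and a clear fall in both at 50%.

3. If nanoscale uniformity matters, image by AFM before and after coupling. Fields of 3 µm × 3 µm work, with 1 µg of neutravidin in 300 µL PBS incubated for 1 hour in the fluid cell. This reveals new features without identifying them. Before calling them gel, try warming, and image the protein-coated fluid reference. Reversible loss on warming favours gel; similar features on the reference favour protein clusters.

The features are known for one composition on a wafer. Whether they form on glass, at plateau compositions or with other lipids and linkers isn't established, so check your own system.

If either mobility measure falls below the reference by more than replicate scatter, report that or move well inside the plateau, which is a workable way to get freely mobile ligands. If both match, report comparable mobility, but claim nanoscale uniformity only if AFM of the protein-coated surface shows it.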